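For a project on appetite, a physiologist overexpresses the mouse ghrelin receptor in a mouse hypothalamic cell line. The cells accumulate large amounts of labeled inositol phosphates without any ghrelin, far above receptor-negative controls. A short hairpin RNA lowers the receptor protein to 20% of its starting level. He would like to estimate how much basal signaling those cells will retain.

If abundant, highly active receptors approach a downstream ceiling, background-subtracted output follows R/(R + K), with R the relative abundance and K its half-saturating value. Untreated cells give 1/(1 + K). The retained fraction is their ratio, R(1 + K)/(R + K).

Borrowing K = 0.1 from the constitutive receptor US28 predicts about 70% activity at R = 0.2, far above the 20% the blot suggests. That constant may not transfer, so he should measure protein and signal across graded knockdowns, fit K, and read off his answer.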